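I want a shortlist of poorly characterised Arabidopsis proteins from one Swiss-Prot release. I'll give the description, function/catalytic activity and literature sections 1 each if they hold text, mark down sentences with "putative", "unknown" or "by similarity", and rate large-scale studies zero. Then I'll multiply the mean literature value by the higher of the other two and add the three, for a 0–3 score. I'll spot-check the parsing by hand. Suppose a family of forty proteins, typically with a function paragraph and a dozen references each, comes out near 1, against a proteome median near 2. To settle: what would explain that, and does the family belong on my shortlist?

The obvious reading is that these proteins are often mentioned but little understood. Their references would be mostly large-scale studies, such as genome sequencing and proteomic surveys, and their descriptions and function paragraphs would be hedged or inferred from homologues. For illustration, a description and a function section each marked down to 0.5, with a literature mean near zero, give a total of about 1.

That reading would be undone if the score mainly reflected how much text an entry contains, since a low value would then mean only a brief entry. But each section is capped at 1, and literature is averaged, so extra length earns nothing. Empty sections do lose points, yet this family typically has both a function paragraph and a dozen references. If volume drove the score, it would sit at or above the median. With all three sections filled, an entry starts at 3, and it can only fall to 1 through the deductions for uncertain wording and large-scale studies. Both describe the evidence behind the annotation, which is what I set out to measure, and my hand check will show whether they were applied correctly.

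The obvious reading holds. In this release, the family has tentative annotation and probably little dedicated experimental work behind it, so it belongs on the shortlist, with its lowest-scoring members first.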